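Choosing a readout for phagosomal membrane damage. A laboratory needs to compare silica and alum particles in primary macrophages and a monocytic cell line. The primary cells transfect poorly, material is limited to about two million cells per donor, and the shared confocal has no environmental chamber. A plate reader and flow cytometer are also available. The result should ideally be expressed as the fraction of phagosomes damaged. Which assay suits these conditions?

I'd stain fixed cells for endogenous galectin-3, which binds luminal glycans exposed by membrane rupture. It needs neither transfection nor live imaging, and it scores individual phagosomes.

Seed 50,000 to 100,000 cells per well in chambered coverglass, giving at least 20 wells per donor. Differentiate the line first, resting it after PMA. Spin on particles at roughly 10, 30 and 100 µg/ml, and fix at one, three and six hours in 4% paraformaldehyde. Permeabilize with 0.1% saponin, block Fc receptors, and stain for galectin-3 and LAMP1. Include untreated cells, latex beads as a low-damage control, and 1 mM LLOMe for 30 minutes as a positive control.

Locate particles by confocal reflection, labeling alum with lumogallion if it is hard to see. Score galectin-positive phagosomes as a fraction of all internalized particle compartments, counting at least 100 per condition blind, across three or more donors. Don't require LAMP1 for inclusion, since damaged phagosomes may lack it. Record uptake and cell loss too, because equal masses do not give equal particle loads.

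Galectin-8 is a good substitute if galectin-3 is weak in the line, while CHMP4B or ALIX better detects small, repairable lesions. Loss of acridine orange red fluorescence by flow cytometry is useful for choosing doses, but it reports per cell and also responds to pH.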